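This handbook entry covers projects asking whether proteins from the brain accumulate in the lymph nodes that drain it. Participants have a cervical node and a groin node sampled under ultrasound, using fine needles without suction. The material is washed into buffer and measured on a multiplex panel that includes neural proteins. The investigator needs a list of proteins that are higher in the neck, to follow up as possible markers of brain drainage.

1. Make two passes per node with fresh 23G needles. First passes can recover little protein, and uneven recovery could create a false regional difference.
2. Flush each needle four times with 1 mL of ice-cold PBS into separate tubes. Spin at 400 g for five minutes and store supernatants individually at −80°C. Pool only cells, because later flushes weaken an already roughly hundredfold dilution.
3. **Assay the second pass's first flush.** It tends to give fuller, steadier profiles than the cleaner-looking first pass. Redness alone is no reason for rejection.
4. Fill an identical needle with the participant's finger-prick blood, flush with 1 mL of PBS, and process identically. This shows what blood could contribute at that dilution.
5. Pilot both first flushes at both sites, because the supporting evidence is sparse and confined to healthy neck nodes. Compare abundance, correlation between participants, and counts of proteins undetected in matched blood, using one detection rule.
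6. Compare neck with groin for proteins enriched over blood. The groin control is essential because enrichment alone could reflect local secretion or damaged cells.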